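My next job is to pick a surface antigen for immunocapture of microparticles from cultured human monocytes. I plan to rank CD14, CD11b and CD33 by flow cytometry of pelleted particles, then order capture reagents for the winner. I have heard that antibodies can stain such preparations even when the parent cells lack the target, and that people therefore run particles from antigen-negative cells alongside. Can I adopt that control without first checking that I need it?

Yes. Wrong-lineage antibodies often beat both isotype and particle-free controls on leukocyte microparticles, so my ranking could reward an absent antigen. For each candidate I need at least two cell types lacking it, since one may stay dark while another stains. I will prepare their particles exactly like the monocyte ones and stain equal amounts at the same antibody concentration. Any latex bead readout also gets blocked, empty beads with each antibody. I will order capture reagents only for a candidate that repeatedly exceeds all its negatives.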